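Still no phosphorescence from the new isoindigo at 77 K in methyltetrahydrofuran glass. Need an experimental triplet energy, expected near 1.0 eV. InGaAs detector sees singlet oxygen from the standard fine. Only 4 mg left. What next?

I'd switch to bracketing the energy by triplet energy transfer. Isoindigos decay very efficiently without emitting, so phosphorescence may be undetectable even with a working detector.

1. Use nanosecond transient absorption in degassed solution, exciting a sensitiser where the isoindigo absorbs little. Useful approximate triplet energies are 1.6 eV for zinc tetraphenylporphyrin, 1.13 eV for zinc phthalocyanine and 0.9 to 1.0 eV for naphthalocyanines. Start with the phthalocyanine near 670 nm.
2. Measure its triplet decay at four or five isoindigo concentrations, roughly 10 to 200 µM, by adding stock to one cuvette. At a molar mass of 700, a 2 mL series uses under 0.3 mg.
3. Compare quenching constants across sensitisers. They approach the diffusion limit for downhill transfer and fall about tenfold per 0.06 eV once uphill, typically locating the triplet within 0.1 eV. Reversible transfer gives a tighter value through the equilibrium constant.
4. Check redox potentials and look for radical ion bands, since electron transfer also quenches.

If you lack transient absorption, try the glass once with 10 to 20% ethyl iodide, or ask a collaborator to run the quenching. Singlet oxygen sensitisation would suggest a triplet above about 0.98 eV, but its absence tells you little. Keep the solutions for recovery on silica.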